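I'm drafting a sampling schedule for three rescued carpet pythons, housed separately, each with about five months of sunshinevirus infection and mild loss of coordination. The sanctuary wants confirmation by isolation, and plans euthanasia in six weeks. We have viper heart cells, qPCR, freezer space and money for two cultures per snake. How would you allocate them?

With so few attempts, it is tempting to aim at the seat of the disease. But culture detects what is infectious today, whereas lesions sum up months of injury, some of it possibly inflicted by immunity. Aiming at these snakes' nervous systems would probably spend your money on negatives from infected animals.

Experience is limited, but in such pythons the brain is dependable for lesions and fruitless for isolation. Recovery comes from oral-cloacal swabs and from liver or kidney.

Swab each snake weekly into buffered saline and freeze part, because loads fluctuate and a single final swab could catch a poor day. Allocate one culture to each animal's strongest swab by qPCR, vortexed, clarified and passed through a 0.45 µm filter, in medium with antibacterial and antifungal agents. Allocate the other to its pooled, homogenised and clarified liver and kidney.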